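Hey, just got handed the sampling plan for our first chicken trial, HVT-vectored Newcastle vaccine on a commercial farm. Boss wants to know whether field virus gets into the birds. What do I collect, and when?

Collect oropharyngeal and cloacal swabs for NDV matrix gene RT-qPCR, plus serum. The vaccine expresses only the NDV fusion protein, so matrix RNA or rising nucleoprotein antibodies indicate another source. First check whether live Newcastle vaccines are used at the hatchery or farm, since these trigger both tests.

I'd swab 30 birds per house weekly from placement to slaughter, picked throughout the shed. That gives about a 95% chance of detecting infection at 10% prevalence; use 60 for 5%. Pool in fives in viral transport medium, keeping swab types separate, ship chilled and store at minus 80°C. For layers, go monthly after eight weeks.

Bleed 20 to 30 birds per house at day old, then fortnightly and at slaughter. Maternal antibody usually fades by three to four weeks, so look for a later rise by nucleoprotein ELISA or haemagglutination inhibition. A fusion protein ELISA shows the vaccine response, while whole-virus kits can blur the two.

If illness or mortality rises, call the farm vet immediately, as suspected Newcastle disease is notifiable, and collect trachea, caecal tonsils, spleen and brain from fresh carcasses. Sequence the fusion gene from PCR positives to distinguish field virus from stray live vaccine.

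Also take feather pulp at three to four weeks for vaccine-specific PCR, so you can tell poor vaccine take from breakthrough.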